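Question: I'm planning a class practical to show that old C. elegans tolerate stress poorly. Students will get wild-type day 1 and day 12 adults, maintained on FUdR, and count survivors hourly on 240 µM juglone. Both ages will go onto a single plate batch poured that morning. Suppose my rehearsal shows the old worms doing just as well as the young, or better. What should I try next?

Best answer: Most people would blame juglone going off between runs, but your groups share the same fresh batch. I would look at the long unsampled gap in your design. When a response has a crest in the middle, measurements on either side can match or come out backwards, and more replicates only make that misleading comparison more precise.

Your gap covers days 2 to 11. The old worms could have lost much of their resistance during it, while your students go home believing that age costs nothing.

Try more ages before changing the dose. On acute juglone, resistance can climb to a peak near day 3, and day 1 adults can fare worse than day 12 adults, for reasons not yet established. Not every lab sees an early climb, so check yours. Stagger cohorts to reach days 1, 3, 5, 8 and 12 together, and run at least three biological replicates of twenty worms per age. Add 2–4 mM paraquat, scored daily, and 37°C heat on plates, where early adults are expected to outlast old ones. Give the class your best-surviving age as well as days 1 and 12, and have them measure decline from the peak.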